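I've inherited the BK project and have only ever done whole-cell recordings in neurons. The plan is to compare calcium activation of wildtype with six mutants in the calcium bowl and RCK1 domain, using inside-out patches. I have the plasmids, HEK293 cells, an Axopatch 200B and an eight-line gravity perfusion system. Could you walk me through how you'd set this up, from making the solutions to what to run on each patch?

I'd record a conductance-voltage curve at several calcium concentrations on each patch and compare how far calcium shifts V½, starting with wildtype.

1. Make a base of 140 mM potassium methanesulfonate, 20 mM HEPES and 2 mM KCl, pH 7.2. Add 2 mM MgCl2 for the pipette.
2. Prepare bath solutions with zero calcium (5 mM EGTA) and about 1, 3, 10, 30 and 100 µM free calcium. Use MaxChelator, with HEDTA for 1 to 10, NTA for 30 and no chelator for 100. Verify with a calcium electrode. Adding 40 µM 18-crown-6-tetracarboxylic acid prevents block by contaminating barium.
3. Transfect sparingly with GFP and record after 24 to 48 hours, using polished 1.5 to 3 megohm pipettes. Seal, pull away and move to the outlet. Brief air exposure can open a vesicle.
4. Use patch mode, filtering at 10 kHz and sampling at 100 kHz. Membrane voltage is now minus the pipette voltage, so invert commands and currents.
5. Hold at −80 mV (−120 in high calcium), step for 30 ms in 20 mV increments across −200 to +250 mV as needed, and measure tails at −80 mV. Keep currents to a few nanoamps to limit voltage error.
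6. Repeat the first solution to check drift, then fit Boltzmann curves, aiming for six patches per construct.

Always include zero calcium, which separates altered calcium sensing from altered intrinsic gating.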